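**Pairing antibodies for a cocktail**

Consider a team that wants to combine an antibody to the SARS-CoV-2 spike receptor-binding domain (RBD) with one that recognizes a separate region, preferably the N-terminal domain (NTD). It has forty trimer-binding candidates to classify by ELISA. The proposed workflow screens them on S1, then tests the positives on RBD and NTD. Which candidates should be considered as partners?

All forty deserve a domain test, because an S1 filter can discard the very partner being sought. Antibodies can bind NTD and the trimer without binding S1, which includes NTD. The frequency is uncertain, as just one pairing of commercial fragments underlies the finding. To check a panel, run trimer, S1, NTD and RBD side by side at matched molarity, both coated and tag-captured, with controls that bind domain and subunit alike. Retain NTD binders regardless of their S1 signal, and count one as an NTD partner only when knockouts and competition on the trimer support it.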